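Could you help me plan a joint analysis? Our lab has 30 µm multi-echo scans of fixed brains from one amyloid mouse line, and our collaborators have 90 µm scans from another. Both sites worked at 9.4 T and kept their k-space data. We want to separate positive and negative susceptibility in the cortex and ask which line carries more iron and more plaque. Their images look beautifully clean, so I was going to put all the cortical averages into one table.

Before you build that table, bring your raw data down to their resolution. You might expect regional averages to survive larger voxels, or both components to fade together. Yet with DECOMPOSE-QSM in this tissue, going from 30 to 90 µm pushes the mean paramagnetic component (PCS) up and the diamagnetic magnitude (|DCS|) down. Their line could look richer in iron and poorer in amyloid even if the brains were identical. The likely reason is that coarse voxels dilute small diamagnetic plaques and undersample the surrounding fields.

Start by denoising the complex data from both sites and choosing a shared echo window, roughly 3 to 15 ms. Next, cut your k-space down to its central two-thirds, half and third along each axis. At an unchanged field of view, that gives you 45, 60 and 90 µm data.

Take every dataset through the whole chain of unwrapping, background removal, inversion for each echo and decomposition. Specify kernels in millimeters and keep them constant. Please don't substitute averaging of your final maps, since it leaves out reconstruction bias.

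Draw corresponding cortical regions, avoiding vessels and artifacts. Follow net susceptibility, PCS, |DCS| and the diamagnetic fraction, |DCS|/(|DCS|+PCS), across your four resolutions. The effect has not been widely tested, so trust those curves for its size and don't borrow a correction factor. Then compare the lines at 90 µm only.

For plaques, detect on DCS and express loading as plaque volume over region volume. However clean the 90 µm images look, expect them to miss the great majority of plaques. Those that remain tend to be large, so report their means separately from cortical means.

Finally, see whether PCS and signed DCS add up to roughly the echo-averaged map. That only tests consistency. You will still need manual plaque labels and staining for amyloid and ferritin, because neither component is specific and even your finer scans miss or merge deposits.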